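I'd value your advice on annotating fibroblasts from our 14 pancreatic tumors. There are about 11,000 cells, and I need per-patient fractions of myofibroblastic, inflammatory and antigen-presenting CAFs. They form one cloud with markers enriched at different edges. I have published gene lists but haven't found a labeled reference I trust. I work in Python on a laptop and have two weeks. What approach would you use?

I'd score your lists with Adjusted Neighborhood Scoring (ANS) and cross-check with consensus NMF (the cnmf package), which suits a continuum because each cell can carry a mixture of programs. Both run on a laptop without a reference.

First remove doublets, pericytes (RGS5, MCAM) and poor-quality cells. Score all 14 tumors together so patients share the same control genes, and take each cell's highest score, leaving weak scores or near ties unassigned. ANS matches controls closely to each marker, whereas the coarse bins in score_genes give lists different baselines and can skew your fractions.

Run cNMF on raw counts with 2,000 variable genes, K from 5 to 15 and about 100 restarts, then choose a stable K. Name the programs by ACTA2, TAGLN and POSTN in myCAFs, CXCL12, IL6 and CFD in iCAFs, and CD74 and HLA-DRA in apCAFs. Set aside stress and single-patient programs.

Published lists may transfer poorly. If the programs track these markers better, label a cell when one subtype accounts for, say, 60% of its CAF program usage, and check that patient rankings hold at 50% and 70%. Either way, report fractions including unassigned cells, and flag patients with fewer than about 100 fibroblasts. Mean score or usage per patient is a useful companion that needs no cutoff.

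If neither works within a week, score your lists with UCell and threshold each separately.

Be most skeptical of apCAFs, which may be rare or absent even if some cells score highest for them. Macrophage RNA (LYZ, C1QA) can mimic them, and they overlap with mesothelial cells (MSLN, UPK3B).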